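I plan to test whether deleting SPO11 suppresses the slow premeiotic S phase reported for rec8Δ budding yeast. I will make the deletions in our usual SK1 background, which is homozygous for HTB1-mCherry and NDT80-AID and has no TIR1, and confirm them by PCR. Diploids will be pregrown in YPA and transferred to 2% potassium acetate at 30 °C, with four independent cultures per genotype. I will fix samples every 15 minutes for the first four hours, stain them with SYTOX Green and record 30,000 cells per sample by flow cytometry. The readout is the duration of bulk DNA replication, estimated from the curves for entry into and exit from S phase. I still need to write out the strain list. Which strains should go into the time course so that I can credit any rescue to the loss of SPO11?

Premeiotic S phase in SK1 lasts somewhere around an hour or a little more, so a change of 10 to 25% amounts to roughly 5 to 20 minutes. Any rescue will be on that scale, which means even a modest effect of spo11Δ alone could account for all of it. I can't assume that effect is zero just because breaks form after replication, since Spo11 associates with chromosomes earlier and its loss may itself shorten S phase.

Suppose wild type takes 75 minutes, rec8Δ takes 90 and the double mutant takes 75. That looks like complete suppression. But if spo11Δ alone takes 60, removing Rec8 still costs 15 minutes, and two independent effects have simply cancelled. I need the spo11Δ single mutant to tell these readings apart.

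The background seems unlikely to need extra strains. A tag can change a protein's level or activity even without TIR1 or auxin, and sharing it would not cancel an effect to which only the mutants were sensitive. That would matter if I were scoring prophase exit or the divisions, which Ndt80 controls. But Ndt80 acts well after bulk replication has finished, so even a weakened version should leave my readout alone. Any shift in division timing also leaves total DNA per cell at 4C, and Htb1-mCherry should contribute almost nothing to the SYTOX Green channel.

I will therefore use four diploids: the parent, homozygous rec8Δ, homozygous spo11Δ and the homozygous double mutant, all in our HTB1-mCherry NDT80-AID background. Because the expected differences are small, I will run one culture of each side by side in every replicate. I will credit suppression to the loss of SPO11 if deleting REC8 lengthens S phase clearly less in spo11Δ cells than in SPO11 cells, judged against the variation between cultures.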